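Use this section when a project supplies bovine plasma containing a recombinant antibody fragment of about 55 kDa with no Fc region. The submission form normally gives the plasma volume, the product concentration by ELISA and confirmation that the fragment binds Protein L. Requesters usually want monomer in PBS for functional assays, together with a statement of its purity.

Most people would first try Protein L followed directly by size exclusion. That overstates purity, because bovine IgG, albumin–product complexes and kappa chains can all survive capture.

1. Precipitate at 50% ammonium sulfate saturation and redissolve in PBS to shed most albumin. Using 30% can lose over half the product.
2. Enrich on Protein L, wash, acid-elute, neutralize and exchange into PBS, pH 7.2.
3. **Apply to Protein G and retain the unbound fraction**, because IgG binds and Fc-free fragments generally do not. Skip this for fragments that bind it.
4. Determine product recovery and IgG clearance by ELISA, since performance is documented for only one construct. Clearance is 1 − (final IgG mass / starting IgG mass).
5. Fractionate on Superdex 200 to separate larger species.
6. Silver-stain about 500 ng per fraction on nonreducing 8% gels, because 50 kDa kappa chains accompany monomer. Check that reduction shifts them to about 25 kDa. Blot for albumin and product, which migrate similarly.
7. Pool the cleanest monomer beyond the dimer shoulder. If kappa persists, request an antigen-negative control to reveal interference.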